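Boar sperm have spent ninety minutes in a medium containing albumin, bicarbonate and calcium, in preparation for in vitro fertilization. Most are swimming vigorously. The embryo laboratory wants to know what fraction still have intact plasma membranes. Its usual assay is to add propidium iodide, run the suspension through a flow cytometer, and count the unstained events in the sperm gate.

Take L live and D dead sperm. Capacitating medium makes swimmers agglutinate, so only a fraction f of live cells pass the gate, while dead cells mostly stay single. You measure fL/(fL + D), which is below the true L/(L + D).

Restoring f to one requires dispersal, which damages living membranes. Therefore, apply a fixable viability dye first, fix in 2% paraformaldehyde, wash, and then disperse with 1% Triton X-100 followed by Accumax.

The evidence comes from stallions, so verify in boars that percent intact roughly matches or exceeds total motility.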